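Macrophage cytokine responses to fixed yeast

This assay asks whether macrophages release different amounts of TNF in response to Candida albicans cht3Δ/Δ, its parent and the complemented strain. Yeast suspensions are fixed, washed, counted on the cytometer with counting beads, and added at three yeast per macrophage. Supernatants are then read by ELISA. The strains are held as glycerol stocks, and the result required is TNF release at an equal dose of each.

1. Grow all three strains on Winge agar at 30°C, starting with a 24-hour streak. This choice determines whether the doses are equal. In YPD broth at 30°C or 37°C, the deletion forms clusters that each count as one event. At four cells per event, an intended dose of three becomes twelve. On this poor agar, the mutant appears to separate normally. The recipe is 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).

2. Restreak on fresh Winge agar and incubate for 14 hours at 30°C. Handle the strains together so that culture age cannot explain a cytokine difference.

3. Harvest straight into PBS, wash, and resuspend. A broth subculture can bring the clusters back, and liquid Winge can induce filaments. Do not try to rescue a broth culture, since clusters persist into stationary phase and may withstand sonication.

4. Examine a few hundred particles per strain and calculate m = cell bodies ÷ particles. Expect similar values, with mostly single cells and budding pairs. Include broth-grown mutant to show what clustering looks like. Support for the plate method is thin and qualitative, so each batch needs this check.

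5. Fix, wash and run the samples. Gate singlets by area versus width in forward scatter, then side scatter, and confirm similar singlet fractions. Gating cannot repair a clustered suspension, because the excluded clusters still go into the wells. If they persist, count cell bodies by microscopy and remember that macrophages may respond to particle size too.

6. Dose the macrophages once the suspensions are comparable. Record the medium and growth phase with the TNF values, since differences in chitin exposure in broth may not carry over to plates.

7. Use YPD broth whenever you need to confirm the separation phenotype. A normal appearance on Winge agar does not mean that the deletion failed.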